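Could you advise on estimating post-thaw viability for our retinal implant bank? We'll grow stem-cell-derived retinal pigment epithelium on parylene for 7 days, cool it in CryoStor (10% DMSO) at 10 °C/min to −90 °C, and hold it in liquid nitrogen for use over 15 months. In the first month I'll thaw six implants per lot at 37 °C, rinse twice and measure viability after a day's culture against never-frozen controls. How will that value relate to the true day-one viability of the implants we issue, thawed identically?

I first ask what differs between the tested and issued implants. They share the lot, freezing, thawing and day of recovery, which leaves storage time. In liquid nitrogen they sit far below the glass transition, at roughly −120 °C, so ice growth and damaging chemistry effectively stop. A decline over 15 months would require substantial warming, such as repeated prolonged rack removal, which ordinary careful banking avoids. Any injury from the fairly fast cooling is already present in the first month's samples.

Then I wonder whether a badly damaged implant could still look viable. Membrane dyes can miss cells committed to dying immediately after thawing, but a day's culture lets most of that death appear. Dead cells can also detach and escape a live/dead count. However, enough loss to matter would leave gaps or reduced cell density beside the never-frozen controls, so I would express the result as live cells per area.

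I expect the first-month value to be a good estimate of the day-one viability of implants issued from that lot throughout the 15 months. It should agree within the sampling error of six implants, with no correction needed for time in storage.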